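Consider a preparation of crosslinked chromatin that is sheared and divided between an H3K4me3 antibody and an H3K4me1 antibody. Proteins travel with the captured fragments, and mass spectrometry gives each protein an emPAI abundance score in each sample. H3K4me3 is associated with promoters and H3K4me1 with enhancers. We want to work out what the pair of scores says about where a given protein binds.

Flag all PRC1 and PRC2 subunits by name before interpreting their scores. The reason follows from how recovery arises.

Let p(i) be a protein's occupancy on fragment i, and let a(i) and b(i) be that fragment's chances of capture through H3K4me3 and H3K4me1. Approximately,

R = emPAI(H3K4me3) / emPAI(H3K4me1) ≈ Σ p(i)a(i) / Σ p(i)b(i).

Both sums cover every occupied fragment, and peak annotation appears in neither.

For a protein concentrated at active promoters, a greatly exceeds b, so R exceeds one. At enhancers the inequality reverses. This yields the usual rule of calling the higher score.

Polycomb, however, spreads around weakly active promoters, where a and b are similarly small. R then approaches one, and a slight imbalance decides the label. PRC2 tends to fall just below one, falsely implying enhancers, while PRC1 can fall above. Replication merely remeasures these sums.

Hence, report R and interpret Polycomb enhancer calls as possible repressed-promoter binding. Empirical support covers only one mouse stem cell line, so inspect both marks across your own ChIP-seq domains.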